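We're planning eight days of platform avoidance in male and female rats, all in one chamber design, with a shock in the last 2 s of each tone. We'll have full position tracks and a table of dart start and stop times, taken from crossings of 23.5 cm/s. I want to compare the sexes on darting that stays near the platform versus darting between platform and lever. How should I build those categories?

Consider what those start and stop times mean. They mark when a quantity passed a chosen level, and a process timed that way is generally under way before its official start and still going after its official stop.

Your rats cover ground in those uncounted moments. Categories built strictly from the table would put some real crossings in the platform group. Should one sex save its sprint for the final approach, it would seem to hug the platform even if both made identical trips.

Go back to the full tracks, because each table entry may capture only the peak of a longer run. Combine entries less than 0.8 s apart, and pull positions from 1 s before each start to 1 s after each stop, flagging windows that overlap the shock. Assign platform, lever, both or neither with and without this padding. For each version, fit a multilevel multinomial model with sex, day and their interaction, plus an intercept and day slope for each rat, and compare predicted probabilities. Report the unpadded result as where each sex moves fast, and the padded result as where it travels.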